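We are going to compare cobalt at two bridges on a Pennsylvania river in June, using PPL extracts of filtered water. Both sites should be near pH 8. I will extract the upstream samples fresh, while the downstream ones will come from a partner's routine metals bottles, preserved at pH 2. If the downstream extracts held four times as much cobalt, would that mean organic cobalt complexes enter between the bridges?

It would not, because loading pH alone produces about that difference. The same temperate river water yields roughly four times more cobalt on PPL at pH 2 than at pH 8. Split one fresh sample, extract replicates both ways and subtract blanks made at each pH to see the size of the effect in your river. Extra cobalt after acidification is no proof of extra native complexes. For the site comparison, acidify both sets identically to pH 2 with trace-metal-grade HCl, and compare them as PPL-extractable cobalt.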